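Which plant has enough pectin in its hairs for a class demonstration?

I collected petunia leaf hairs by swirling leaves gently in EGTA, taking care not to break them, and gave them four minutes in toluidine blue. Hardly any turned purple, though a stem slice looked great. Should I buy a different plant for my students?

Your hairs were collected unbroken, so the dye may simply need longer to get in. Gently stirred Arabidopsis trichomes want about an hour, against five minutes for vortexed ones, probably because battered walls admit dye faster. Petunia's timing could differ, so test it before replacing the plant. Leave washed hairs in 0.01% toluidine blue in the dark, look at 5, 30, 60 and 120 minutes, and plan the class around the point where the share of purple hairs stops growing. Paleness at four minutes does not establish a shortage of pectin.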